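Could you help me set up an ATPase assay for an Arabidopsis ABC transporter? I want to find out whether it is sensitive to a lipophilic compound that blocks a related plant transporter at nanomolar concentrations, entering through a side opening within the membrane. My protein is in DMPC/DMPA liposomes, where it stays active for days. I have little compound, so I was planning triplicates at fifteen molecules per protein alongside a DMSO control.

That single dose could make a sensitive transporter look insensitive. Short, saturated lipids can support activity yet raise the required dose around 30-fold, perhaps by limiting the compound's entry. Prepare a second batch in lipids resembling your protein's own plant membrane, at the same lipid-to-protein ratio. Titrate both from equimolar to at least 300-fold, with equal preincubation and separate DMSO controls. Give most weight to inhibition at low doses, because heavy loading can disrupt vesicles. The estimate comes from limited bacterial evidence, so only your two curves can establish the shift for this protein.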